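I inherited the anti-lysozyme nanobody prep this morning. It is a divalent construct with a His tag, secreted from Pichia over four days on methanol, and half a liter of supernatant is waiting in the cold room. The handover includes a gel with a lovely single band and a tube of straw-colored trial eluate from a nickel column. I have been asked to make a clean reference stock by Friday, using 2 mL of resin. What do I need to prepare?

That straw color bothers me. Methanol-induced Pichia can leave pigment stuck to the protein itself, and the gel would never tell me. Extra imidazole or salt won't shift it, and neither will our Triton X-100. I need LDAO, lauryldimethylamine N-oxide, applied while the nanobody is still on the resin.

I'll dialyze into PBS before loading and make everything else in 20 mM Tris, 150 mM NaCl, pH 8.0. My 2 mL bed needs 40 mL with 20 mM imidazole, then 40 mL with 1% LDAO (20 bed volumes), then 60 mL of buffer alone (30 volumes) to flush out detergent. I'll elute with 300 mM imidazole.

I don't expect much loss, but the wash has a narrow track record, so I'll first run small portions with and without it. At equal protein concentration, blanked on elution buffer, I want the hump near 400 nm gone and nothing detectable across 350–500 nm. I'll put the detergent wash on a gel and compare lysozyme binding too. If binding suffers, I'll try 0.1–0.5% and rescan, since that may be too weak.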